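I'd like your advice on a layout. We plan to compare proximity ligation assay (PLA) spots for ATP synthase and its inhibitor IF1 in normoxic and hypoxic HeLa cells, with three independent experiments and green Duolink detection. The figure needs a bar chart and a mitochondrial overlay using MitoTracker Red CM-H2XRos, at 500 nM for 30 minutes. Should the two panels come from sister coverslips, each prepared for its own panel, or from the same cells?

Using the same cells means that a treatment needed only for the picture also reaches your numbers. Such a treatment can bias a count, and when its uptake depends on the condition under study, the bias may not cancel between groups.

Hypoxia can change membrane potential, and with it dye loading. Your bars could both be too low, by different fractions, and you would credit the gap to IF1 binding.

Use sister coverslips. This MitoTracker can reduce PLA spot counts when loaded before fixation, although the cause hasn't been identified. In each experiment, leave the counting coverslips and their negative controls unstained, and load only the overlay set while the cells are alive. Fix both in 4% paraformaldehyde and take them through PLA together. Build the chart from whole-cell projections of the unstained set, and the overlay from single planes of the stained one. The stained set can also give mitochondrial content, but use immunofluorescence for that if hypoxia does shift the potential.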